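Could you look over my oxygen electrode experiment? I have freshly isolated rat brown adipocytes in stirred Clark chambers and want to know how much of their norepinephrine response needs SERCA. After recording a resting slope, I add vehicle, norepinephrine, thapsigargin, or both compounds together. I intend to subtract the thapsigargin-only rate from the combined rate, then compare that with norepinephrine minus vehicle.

Measure every stimulated rate from that chamber's own untreated slope. Subtracting the thapsigargin-only chamber assumes that the two effects add, but the drug can raise resting respiration without altering the stimulated maximum. Your subtraction would turn that rise into apparent inhibition.

Make the additions sequentially, recording oxygen consumption before treatment (B), after thapsigargin or vehicle has settled (D), and at the norepinephrine maximum (P). Average across chambers and calculate 1 − (P − B)drug / (P − B)vehicle. Report D − B separately. Consider SERCA involved only if P − B drops and the cells remain viable.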